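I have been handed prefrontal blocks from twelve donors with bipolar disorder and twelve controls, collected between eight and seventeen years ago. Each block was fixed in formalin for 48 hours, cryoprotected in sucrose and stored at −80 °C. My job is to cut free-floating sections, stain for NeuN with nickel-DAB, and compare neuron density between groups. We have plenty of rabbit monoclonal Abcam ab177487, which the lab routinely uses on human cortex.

NeuN counts arise when an antibody reaches its epitope and the attached peroxidase deposits enough product to make a cell visible. They therefore depend on the tissue's history as well as its neurons.

That becomes troublesome after years in formalin. Our ab177487 copes with one year but can fail from around five, whereas mouse monoclonal ab104224 at 1:5,000 can work out to twenty. For such material I would choose by demonstrated performance, regardless of clonality. I would also match fixation times, because NeuN, Iba1 and Nissl tend to fade while GFAP may increase. Those patterns are not consistent between labs, so I would check them on the extreme blocks.

These blocks, however, all left formalin after 48 hours. They spent their years in a freezer, so prolonged fixation never occurred and there is no variation in its duration to adjust for. I will use our usual antibody and procedure.

1. I will cut 50-μm sections, code them, and mix both groups in each batch, with our normal positive and no-primary controls.
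2. I will put them in tubes of 10 mM citrate with 0.05% Tween 20, pH 6.0, heat these in boiling water for 20 minutes, and chill them on ice.
3. After quenching peroxidase, I will give them an hour in 50% ethanol and two hours in 10% goat serum with 1% albumin.
4. I will incubate overnight in ab177487 at our established dilution, followed by biotinylated anti-rabbit IgG and avidin-biotin complex for an hour apiece.
5. I will develop everything in nickel-DAB for the same time and look for labeled nuclei throughout the gray matter.
6. I will count systematically sampled fields blind to diagnosis, calculate one density per donor, and compare the groups.

Nothing needs ordering, so I can book the cryostat.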